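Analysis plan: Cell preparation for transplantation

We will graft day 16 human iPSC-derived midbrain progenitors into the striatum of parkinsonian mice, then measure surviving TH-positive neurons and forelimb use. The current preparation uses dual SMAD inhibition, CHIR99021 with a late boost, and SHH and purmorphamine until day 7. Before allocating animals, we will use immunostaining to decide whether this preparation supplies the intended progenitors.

The primary measure of cell identity will be EN1/LMX1A double-positive cells as a percentage of all nuclei. FOXA2 and OTX2 will be supporting measures. FOXA2 cannot qualify a preparation alone because, in at least one human line, it is equally widespread after brief and sustained purmorphamine, although sustained treatment gives considerably more EN1-positive cells on day 13.

High co-expression at our normal harvest will mean no change of schedule. An isolated EN1 deficit will trigger a paired comparison within one differentiation, between day 7 withdrawal and 2 µM purmorphamine maintained to day 16. All other conditions will be identical, and day 16 images will be counted blind.

Graft survival and behaviour will be analysed as separate outcomes. Longer Hedgehog exposure has yet to be shown to improve either, so animal numbers will assume no such benefit.

If extension fails, we will retain day 7 withdrawal and adjust the CHIR99021 boost for any continuing EN1 deficit. If it increases co-expression with FOXA2 and OTX2 preserved, and two further differentiations agree, we will graft cells from the extended schedule.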